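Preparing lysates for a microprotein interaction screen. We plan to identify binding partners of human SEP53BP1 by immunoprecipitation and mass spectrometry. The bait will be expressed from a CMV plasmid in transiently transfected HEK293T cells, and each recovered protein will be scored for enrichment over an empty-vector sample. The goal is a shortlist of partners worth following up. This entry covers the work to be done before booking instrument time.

1. Clone the bait behind its full V3 leader, about 400 nucleotides, and change both upstream AUGs to GCG. Leave the microprotein's own start codon intact. The usual insert of ORF plus Kozak context gives abundant mRNA but no detectable protein in these cells, so a pull-down from it risks producing a list of background binders. The native leader gives protein despite its AUGs, and removing them raises the yield further.

2. Do not shorten or replace the leader for cloning convenience. Successive 5′ deletions cost progressively more protein, and an unrelated AUG-free spacer of similar length and GC content brings no benefit. The gain requires the native sequence, although how that sequence works remains unresolved.

3. Give all pilot constructs the same 3′ end. An extension that tags the overlapping reading frame allows a little microprotein to appear even with the short vector leader, so mismatched ends would confuse a comparison of leaders.

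4. Transfect a small pilot with the bait plasmid, the bare ORF and empty vector, and measure both protein and mRNA. A transcript check alone would pass a construct that supplies no detectable bait.

5. Include a bait plasmid with the microprotein's start codon mutated. Loss of the band confirms that you will be precipitating the intended product.

6. Run this pilot in cells, using the screen's delivery method. The leader's advantage shrinks with transfected capped, polyadenylated mRNA and reverses in HEK293T extracts, so a cell-free shortcut would favor the wrong construct. If you need a size marker, translate a short-leader template in extract for that purpose alone.

7. Once the band is confirmed, scale up the plasmid with the full AUG-free leader, prepare matched empty-vector lysates, and book the mass spectrometer.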